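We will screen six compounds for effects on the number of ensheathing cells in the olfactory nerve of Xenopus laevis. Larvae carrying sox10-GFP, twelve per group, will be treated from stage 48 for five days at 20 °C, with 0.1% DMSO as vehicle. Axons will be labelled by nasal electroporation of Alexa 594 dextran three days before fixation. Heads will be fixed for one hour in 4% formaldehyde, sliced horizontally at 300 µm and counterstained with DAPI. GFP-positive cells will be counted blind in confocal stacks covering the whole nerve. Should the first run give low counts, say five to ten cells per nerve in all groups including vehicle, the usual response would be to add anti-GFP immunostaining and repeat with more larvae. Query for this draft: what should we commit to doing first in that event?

Five to ten cells sounds low, but I have no established number to compare it with. The nerve in these young larvae is short and thin, and might have few ensheathing cells. Similar counts in vehicle would argue against blaming the compounds, and 0.1% DMSO is mild.

Could I be losing fluorescence? Long fixation dims GFP, while very brief fixation preserves tissue poorly. One hour in 4% formaldehyde is gentle and usually leaves GFP readily visible, so I have little reason to assume an antibody would uncover many more cells. Thin slices would cut up the nerve, whereas thick ones keep it intact but scatter light. At 300 µm, dimming is plausible, though it should show as fading with depth in the other channels too. Electroporation strong enough to injure axons could alter the glia, and too weak a pulse would leave the nerve poorly outlined, but continuous, well labelled axons would argue against a gross problem of either kind.

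What about age? Much earlier, a neural crest reporter may be bright but few cells have populated the nerve. Much later, there are more cells, but the transgene may not remain active in all of them. After five days at 20 °C from stage 48, I cannot tell whether I would be seeing all of a small population or part of a larger one. That matters because an antibody can rescue weak GFP, but cannot reveal cells that are absent or make none, and more larvae only sharpen the estimate of whatever is being counted.

The stacks already hold a way to separate these readings. Olfactory neuron cell bodies lie in the epithelium, so nuclei within or tightly apposed to the nerve should be largely ensheathing cells, allowing for some fibroblasts and migrating cells. If nearly all are GFP-positive, the low count is real, staining adds little, and the observed variance can guide group size or a move to older larvae. If many are negative, incomplete labelling becomes a real concern and a small antibody pilot is justified.

I am confident about the first step, though not its outcome. We should commit to counting DAPI nuclei along the dextran-labelled nerve in the existing vehicle stacks and scoring the fraction that is GFP-positive, before any staining or repeat.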